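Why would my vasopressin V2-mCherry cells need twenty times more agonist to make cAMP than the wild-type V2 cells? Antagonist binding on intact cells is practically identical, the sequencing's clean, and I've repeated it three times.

My best bet is that mCherry is impairing coupling to Gs, assuming it's on the C terminus. Antagonist binding shows that the receptor reaches the surface and folds, but says little about activation. V2 cells often have substantial receptor reserve, so poorer coupling can shift the EC50 while leaving the maximum intact.

First check that "identical" includes Bmax as well as affinity, since fewer surface receptors would give the same shift. If both match, the main alternative is a difference between the cell lines, particularly if they're separate clones with different Gs, cyclase or phosphodiesterase levels. Less likely, the fusion desensitises or internalises faster during the assay.

The quickest discriminating experiment is to transiently transfect both constructs into the same parental cells at two or three DNA amounts. Compare full vasopressin curves, roughly 1 pM to 1 µM, at matched surface binding, using 0.5 mM IBMX and both 5 and 30 minute stimulations. Run forskolin curves on your existing lines alongside, keeping all readings within the cAMP standard curve.

If the shift disappears in the transients, or the original lines differ with forskolin, blame the cell background and use a pool or several new clones. If the gap is small at 5 minutes and grows with time, suspect desensitisation and shorten the assay. A shift that follows the construct at both times points to coupling. Agonist competition against your labelled antagonist would then check whether agonist affinity has also changed.

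For a coupling defect, try a flexible glycine and serine linker of 15 to 20 residues. If that fails, leave the tail native and use an N-terminal FLAG or HA tag, or SNAP with a signal peptide for live imaging. If you only need to identify expressing cells, express mCherry separately from an IRES. Validate the replacement at modest expression, because overexpression can hide the defect, and avoid treating the current fusion as wild type in signalling or trafficking experiments.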